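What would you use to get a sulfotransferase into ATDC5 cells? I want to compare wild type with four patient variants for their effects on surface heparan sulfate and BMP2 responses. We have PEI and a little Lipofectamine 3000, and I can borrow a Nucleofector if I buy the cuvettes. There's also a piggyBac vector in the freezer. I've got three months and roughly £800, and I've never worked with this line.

I'd make stable piggyBac pools using your Lipofectamine. Selection makes up for modest efficiency and lets heparan sulfate recover from transfection.

- Check that you have the transposase plasmid, then run a GFP pilot and kill curve (try 1 to 8 µg/ml for puromycin).
- Transfect 2.5 µg per six-well well, at 3:1 transposon to transposase. Select from 48 hours for 7 to 10 days.
- Make three independent pools per construct, including empty vector, and compare protein levels, since variants may be unstable.
- Keep cells subconfluent in DMEM/F12 with 5% serum and no added insulin to limit differentiation, and freeze stocks early.

Allow six weeks including cloning. Buy cuvettes only if the pilot gives under about 5% positive cells, leaving the money for BMP2 and antibodies.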